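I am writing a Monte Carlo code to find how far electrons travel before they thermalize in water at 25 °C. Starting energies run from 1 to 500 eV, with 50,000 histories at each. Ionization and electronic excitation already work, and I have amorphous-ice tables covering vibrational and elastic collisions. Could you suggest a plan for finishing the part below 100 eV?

Keep the vibrational tables, but take elastic scattering from the liquid. Even correctly used as isotropic momentum-transfer values, ice cross sections randomize direction too slowly. Distances can come out several times too long, especially below 20 eV, and no single multiplier repairs every energy.

Load elastic mean free paths derived from liquid-microjet photoelectron measurements and ab initio calculations, with their matching angular distributions. Compute σ_el = 1/(nλ_el), using n = 33.4 nm⁻³. Sample θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly. Confirm that σ_el(1 − ⟨cos θ⟩) recovers the liquid momentum-transfer cross section.

Then test three regimes, since a wrong model can pass one. Use photoinjection distances below 2.5 eV, the radiolysis root-mean-square separation of about 7–8 nm at 8–14 eV, and continuous-slowing-down ranges as a rough guide at your highest energies. If 5–15 eV tracks remain long, examine transient anion capture before touching the elastic data.

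Results vary between laboratories, so let these checks decide whether the approach works in your code.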